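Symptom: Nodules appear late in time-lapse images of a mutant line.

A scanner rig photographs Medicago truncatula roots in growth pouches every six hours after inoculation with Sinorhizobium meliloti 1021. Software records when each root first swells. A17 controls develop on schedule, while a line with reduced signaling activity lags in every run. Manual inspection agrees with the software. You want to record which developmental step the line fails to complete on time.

Possible cause: The bacterial partner may be contributing to the lag. Strain 1021 is suboptimal on A17 and can make a weak allele seem to fail earlier, even while controls keep their schedule. More frames or runs only measure that pairing more precisely.

Action: Load the rig with both genotypes, inoculating half the pouches of each with 1021 and half with the highly compatible S. medicae WSM419 at equal density. Calculate mutant minus wild-type onset time for each strain, then test whether those lags differ.

A scanner misses infection threads and young primordia, so examine companion roots by microscopy around days 3 and 4, using lacZ-marked bacteria. Keep imaging to about day 18, counting white and pink nodules separately, because a prompt start can still end in poor maturation.

Interpretation: Assign defects found with both partners to the allele under these pouch conditions. Log a lag that changes as strain-dependent. If you cannot add a strain, write "swelling was delayed with 1021, a suboptimal partner" and leave the stage unassigned. Evidence for this effect is narrow, so measure its size in your line.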